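A neuroscientist would naturally assume that protein tagged in an axon during a brief puromycin pulse was made there. Yet pulsing only the cell bodies can also give axonal signal, possibly because tagged protein or puromycin travels.

Likewise, a citrus shoot grafted onto infected roots can have a PCR-positive stem yet transmit no disease, probably because bacteria keep arriving and dead ones count too. Both readings risk confusing destination with source.

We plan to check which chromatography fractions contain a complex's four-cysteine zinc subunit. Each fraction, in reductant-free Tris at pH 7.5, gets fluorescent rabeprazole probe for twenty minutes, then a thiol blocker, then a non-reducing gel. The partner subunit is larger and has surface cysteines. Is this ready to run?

This label also has time to move before it is read, and mobile labels mark places where they never originated.

| Case | Source | Route | Misleading site |
|---|---|---|---|
| Neuron | Cell body | Possibly transport | Axon |
| Citrus | Rootstock | Probably sap | Stem |
| Complex | Zinc site | Disulfide exchange | Partner |

The partner may gain signal while the target fades, so good fractions could be discarded.

Block before labelling, with N-ethylmaleimide (NEM), which caps free thiols while zinc-bound cysteines largely escape and still capture probe. Mix 10 µL of protein at 0.2 mg/mL with 10 µL of fresh 40 mM NEM. After ten minutes, add 10 µL of 3 µM probe, and 2.5 minutes later, non-reducing sample buffer.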